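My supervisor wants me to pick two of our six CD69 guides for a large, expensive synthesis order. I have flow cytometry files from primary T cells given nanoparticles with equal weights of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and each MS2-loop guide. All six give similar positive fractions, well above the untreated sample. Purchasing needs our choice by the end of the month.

These files cannot justify an order, because excess MPH can activate a promoter untargeted and make dead guides look good. I will restart near 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide per 100,000 cells. Using separate particles, I will vary only MPH (zero and 0.1 to 100 ng), always comparing a candidate with a scrambled MS2-loop guide. I need the lowest dose giving almost the largest difference in percentage positive, with scrambled cells near baseline. Only at that dose will I rank all six by their margin over scrambled.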